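# Timing germ cell transplants in Senegalese sole larvae

## Inject as metamorphosis begins

Senegalese sole larvae incorporate thawed testicular cells from their own species best when injected at the onset of metamorphosis. At 22 °C, this is about 10 days after hatching, at 5.2 mm. Expect roughly a quarter to carry labelled cells three weeks later, with survival like that of uninjected siblings.

It is tempting to use the youngest injectable larvae, but injecting on day 6 cuts incorporation by more than half. So does waiting until day 16 or 20. The window's exact width is not established. The developing gonad may accept cells only briefly, though this has not been shown, and differences between cell preparations could account for some of the gap.

## Preparing and injecting cells

When freezing in L-15, use testis fragments, which keep more cells intact than suspensions. Use DMSO, which yields more spermatogonia than glycerol. Membrane integrity after thawing varies widely, so allow for losing about half the cells.

The following is a workable procedure.

1. Hold 10–12 pieces (1 mm³) of immature testis for 15 minutes at 4 °C in 500 µL L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose.
2. Freeze with a programme matching cooling 2 cm above liquid nitrogen. Thaw vials at 40 °C for 140 seconds.
3. Dissociate for two hours at 22 °C in 1.5 mL PBS with 0.25% trypsin, 0.5% FBS and 200 units of DNase I.
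4. Stop with 500 µL L-15 containing 0.5% FBS. Filter at 80 µm, wash twice (400 g, 10 minutes, 15 °C) and label with PKH26.
5. Anaesthetise larvae for one minute in 75 mg/L MS-222 in seawater.
6. Inject about 13 nL intraperitoneally through a 40–60 µm needle opening.
7. Rear at 20 °C alongside uninjected siblings.

## Counting labelled larvae

At three weeks, fix in Carnoy's solution to avoid fixative autofluorescence. Divide the number with abdominal label by the number injected, and record survival separately. Inject about five larvae per positive wanted. Label alone does not show that germ cells have entered the gonad or will produce gametes.

## Other conditions

Timing differs between species, so follow another host's established window, even if it is earlier. In sole, the best timing is not established for other temperatures or fresh cells, so check it.

Inject one preparation on the same day into larvae before, at the onset of and late in metamorphosis. At three weeks, score them against uninjected controls and section a few. Adopt whichever stage wins with label inside the gonad. If rates match or label lies outside, examine cell quality and scoring. If you cannot compare, inject at onset.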